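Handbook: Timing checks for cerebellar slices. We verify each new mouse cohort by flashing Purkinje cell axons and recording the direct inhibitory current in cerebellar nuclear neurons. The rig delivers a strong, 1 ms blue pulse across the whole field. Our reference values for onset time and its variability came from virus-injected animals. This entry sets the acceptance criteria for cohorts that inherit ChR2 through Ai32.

1. Allow a later mean onset, setting its reference from Ai32 pilot cells, because weaker expression may slow the approach to threshold.
2. Keep the existing jitter limit initially. A delay repeated on every sweep adds no spread, so later onset does not justify a looser limit.
3. Calculate jitter as each cell's standard deviation of single-sweep latencies, because averaging traces conceals it.
4. Confirm the limit in those pilots, since the supporting evidence comes from another pathway. If jitter is high, vary light power to check for marginal stimulation.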